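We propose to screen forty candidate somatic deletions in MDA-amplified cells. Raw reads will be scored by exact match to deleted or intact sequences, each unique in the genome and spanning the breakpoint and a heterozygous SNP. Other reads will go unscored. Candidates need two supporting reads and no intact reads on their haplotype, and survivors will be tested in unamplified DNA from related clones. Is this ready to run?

Early amplification chimeras are the familiar objection, but the unamplified DNA covers that. I also considered the zero-tolerance criterion, since such filters discard true cases whenever the measurement can give them a false blemish. In ordinary deletion calling, an aligner mismaps or mis-clips a deletion read, it gets counted as reference, and around 30% of real deletions are lost.

That requires alignment to decide what a read represents, and here it decides nothing. A read counts as intact only if it actually contains the unique intact sequence, while an ambiguous read casts no vote. Misalignment therefore cannot supply the disqualifying evidence. I recommend running the screen as written, with the strict criterion in place.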